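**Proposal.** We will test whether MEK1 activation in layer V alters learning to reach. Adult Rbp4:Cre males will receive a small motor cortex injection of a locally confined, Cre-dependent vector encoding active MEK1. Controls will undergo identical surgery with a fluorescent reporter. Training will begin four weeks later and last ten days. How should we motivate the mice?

**Review.** Surgical injury is the obvious worry, but both groups have the same operation.

I paused longer over using one driver to define the target, since categories often hold unadvertised members. In lake surveys, DNA assigned to photosynthetic algae probably includes relatives without chloroplasts. Rbp4:Cre, for its part, also recombines in liver. Mice inheriting both it and conditional active MEK1 develop enlarged livers and can die under mild rationing. They should fast only 2-4 hours before a 5-minute session, and their low open-field activity may be systemic.

For that problem to arise, however, liver cells need the MEK1 construct as well as Cre. Yours is delivered only to cortex, leaving Cre in the liver with nothing to activate. Use conventional mild restriction in both groups, with measured daily feeding and routine weighing to maintain at least 90% of starting weight.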